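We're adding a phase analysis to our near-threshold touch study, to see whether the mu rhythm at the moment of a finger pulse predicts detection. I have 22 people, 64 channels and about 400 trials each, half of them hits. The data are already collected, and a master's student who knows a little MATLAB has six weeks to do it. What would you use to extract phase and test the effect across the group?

I'd use FieldTrip to estimate phase from prestimulus data only, then test the phase opposition sum with permutations. That is manageable in six weeks.

Fix one signal in advance, such as the surface Laplacian at C3 or C4, opposite the stimulated finger, which reduces occipital alpha. Take the 300 ms ending just before the pulse, detrend, apply a Hann taper and extract the Fourier phase at 10 Hz or each person's mu peak. Cut before any zero-phase filtering, because the larger evoked response on hits can leak backward and fake an effect.

For each person, add the intertrial coherence for hits and misses, then subtract twice that of all trials. Shuffle labels within blocks 1,000 times. Compare the real group mean with 10,000 null means, each drawing one shuffled value per person. This allows people to have different preferred phases.

Logistic regression on the sine and cosine of phase is better if intensity varied or you want to control for mu power. If you can't commit to a channel and frequency, use a cluster permutation test, at some cost in sensitivity.

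Allow two weeks for cleaning, two for analysis and two for checks and writing. Have the student first recover a simulated phase effect, and borrow the MATLAB code accompanying VanRullen's 2016 paper on phase opposition.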